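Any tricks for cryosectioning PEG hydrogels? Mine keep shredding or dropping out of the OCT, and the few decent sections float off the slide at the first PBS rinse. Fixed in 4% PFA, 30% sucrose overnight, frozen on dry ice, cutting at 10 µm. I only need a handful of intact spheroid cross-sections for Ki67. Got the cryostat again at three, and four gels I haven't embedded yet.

Poor infiltration is the likeliest problem: sucrose alone leaves PEG icy and poorly bonded to OCT. Get all four gels into OCT now.

- Trim them close to the spheroids. Rock two in 1:1 OCT and PBS for a third of the time available, then in neat OCT until about 2:15. Leave the other two in OCT overnight at 4 °C, which gives better odds if today fails.
- Embed in fresh OCT without bubbles and freeze in isopentane chilled with dry ice. Allow 30 minutes in the cryostat to equilibrate.
- Cut slowly at 20 µm with a new blade, starting at minus 20 °C. Go warmer if sections shatter and colder if they smear.
- Collect on Superfrost Plus or gelatin-coated slides and dry for at least an hour at room temperature, then 30 minutes at 37 °C.
- Draw a hydrophobic ring and rinse with gentle drops, keeping the slide flat. Test one slide before committing the rest.

If they still lift, cut at 40 to 50 µm straight into PBS and stain them free-floating for confocal imaging. Try Ki67 with Triton permeabilisation and no heat retrieval first, because boiling tends to strip these sections off.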